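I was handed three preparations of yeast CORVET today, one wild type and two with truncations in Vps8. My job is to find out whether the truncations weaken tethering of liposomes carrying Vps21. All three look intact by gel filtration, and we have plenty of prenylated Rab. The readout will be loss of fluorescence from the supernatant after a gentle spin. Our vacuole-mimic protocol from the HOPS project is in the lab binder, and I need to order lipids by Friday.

I need wild type to tether well, and the binder's 1–2 mol% PI3P could make all three preparations look dead. CORVET needs about 10 mol%, so I will order extra and take the difference out of PC.

In mol%, I will mix 37.6 PC, 18 PE, 4.4 PS and 2 PA, all dilinoleoyl, with 18 soy PI, 10 long-chain PI3P, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. I cannot economize with plain dilinoleoyl PC/PE, which fails even at high PI3P. The threshold is poorly defined, so spare lipid will go toward a wild-type titration.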